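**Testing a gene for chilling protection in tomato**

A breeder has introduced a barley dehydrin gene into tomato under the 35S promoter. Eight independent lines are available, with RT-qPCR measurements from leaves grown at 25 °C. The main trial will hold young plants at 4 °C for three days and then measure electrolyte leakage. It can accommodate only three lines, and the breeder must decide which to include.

The RNA came from warm leaves, whereas the gene must work in cold ones. Stress can alter promoter activity and RNA stability, even with 35S. A line that leads at 25 °C may therefore lose much of its transcript during chilling and show no protection.

Before allocating places, run a small expression test. Keep plants of all eight lines and the untransformed parent at each temperature, matching the trial's plant age and exposure. Collect at least three independent leaf pools per line and temperature, and use reference genes unaffected by cold.

ΔCt = Ct(transgene) − mean Ct(references)

Retention = 2^−(ΔCt at 4 °C − ΔCt at 25 °C)

The three places go to the lowest ΔCt values at 4 °C. Report retention with leakage. A two-cycle rise means that a quarter of the transcript remains, though any change must be weighed against replicate variation.

Loss in a single line suggests its insertion site. Shared loss implicates the construct and makes a negative trial inconclusive. The evidence comes from salt stress and is narrow, so chilling needs this direct check.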